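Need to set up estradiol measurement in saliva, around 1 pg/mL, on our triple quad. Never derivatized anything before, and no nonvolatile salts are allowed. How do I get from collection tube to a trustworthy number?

I would extract 1 mL of saliva and derivatize with dansyl chloride and an organic base, avoiding the usual bicarbonate. You will have only about 1 pg per sample, so first confirm that a derivatized standard gives a clear peak at 0.2 pg on column.

1. Collect 2 to 3 mL of passive drool into polypropylene, an hour after eating or brushing. Avoid cotton swabs and reject bloody samples. Freeze, thaw and centrifuge.
2. Add 10 pg of carbon-13 labelled estradiol to 1 mL. Extract twice with 3 mL of MTBE and dry completely in glass under nitrogen at 40 °C.
3. As starting conditions, add 50 µL each of fresh dansyl chloride (1 mg/mL) and quinuclidine free base (2 mg/mL) in dry acetonitrile. The more familiar DMAP tends to give less product, and you have little signal to spare. Cap and heat at 60 °C for 15 minutes, away from light. Using a 10 ng standard, check that the free estradiol disappears, and increase base or time if it persists.
4. Add 0.5 mL of water, extract with 2 mL of hexane, dry the extract and redissolve in 50 µL of 60% acetonitrile. This removes most of the base and its hydrochloride.
5. Inject 20 µL onto a 2.1 mm C18 column, running 50 to 95% acetonitrile with 0.1% formic acid and diverting the early eluent. Monitor m/z 506 to 171 in positive mode, with 156 as qualifier. Both fragments come from the tag, so good separation matters, including from estrone.
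6. Process calibrators from 0.25 to 20 pg/mL in water alongside the samples, and confirm that spiked saliva gives the same slope.

Trust the number once six different salivas show acceptable spike recovery, precision and bias are within 20% at your quantification limit, and blanks stay below 20% of that signal. Keep estradiol gel users away from the bench.

If background limits you, try 1,2-dimethylimidazole-5-sulfonyl chloride for more specific fragments, rechecking conversion. A very sensitive instrument may manage without derivatization, using negative mode and 0.2 mM ammonium fluoride.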